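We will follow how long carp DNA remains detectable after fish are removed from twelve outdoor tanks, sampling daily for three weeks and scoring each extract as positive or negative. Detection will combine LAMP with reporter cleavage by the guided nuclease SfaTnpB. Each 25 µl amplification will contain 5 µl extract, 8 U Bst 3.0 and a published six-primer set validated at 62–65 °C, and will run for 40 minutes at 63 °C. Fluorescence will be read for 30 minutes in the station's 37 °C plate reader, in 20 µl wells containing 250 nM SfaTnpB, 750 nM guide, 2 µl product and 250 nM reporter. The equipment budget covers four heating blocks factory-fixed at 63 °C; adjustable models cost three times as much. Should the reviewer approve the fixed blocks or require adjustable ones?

An adjustable block earns its price only if some step needs another temperature, so I would follow your sample through. The carp DNA first meets primers validated at 62 to 65 °C and a strand-displacing polymerase that works well at 63 °C. It needs no initial melting, and a typical block error of half a degree stays within that window.

Bst 3.0 can generate nonspecific products, which might make you want to tune the temperature. Your positive call, however, depends on guide recognition of the carp amplicon, so unrelated products should generally stay dark. Tuning might slightly alter the detection limit, but a persistence series needs one consistent assay throughout.

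Would the nuclease suffer at 63 °C? It never encounters the block. It receives 2 µl of product in a 20 µl well, and the reader provides its 37 °C incubation.

The strongest case for a hotter block is that the polymerase arrives in that well without being inactivated, which typically takes about 80 °C. The transfer carries 0.64 U, along with tenfold diluted nucleotides and primers, into conditions well below the enzyme's optimum. It could still extend some DNA, but that mostly makes more of what has already amplified. A typical short, single-stranded reporter offers it no primed template, and Bst 3.0 lacks the exonuclease activity to degrade that reporter. I see no convincing route from this carryover to a changed positive or negative call. Capacity is no reason to upgrade either, since twelve tanks a day is a modest load for four blocks.

Opening finished LAMP tubes does risk contaminating later samples and making the DNA seem to persist, but heating to 80 °C would not destroy those amplicons. Open them away from the extraction and setup area, and carry a blank through each day's workflow.

The reviewer should approve the fixed blocks. I am confident that this protocol has no need for adjustable ones.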